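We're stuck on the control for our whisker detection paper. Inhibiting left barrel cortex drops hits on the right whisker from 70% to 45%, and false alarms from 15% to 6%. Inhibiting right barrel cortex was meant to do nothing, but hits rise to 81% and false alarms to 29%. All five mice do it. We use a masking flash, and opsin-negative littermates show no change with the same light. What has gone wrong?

Probably nothing has gone wrong. An effect in all five mice that is absent in opsin-negative littermates looks like a real result. Silencing one barrel cortex can bias reports toward "no" when contralateral to the whisker and "yes" when ipsilateral, so the right hemisphere isn't a neutral control.

Your pooled rates give a d' of about 1.56 at baseline, 1.43 with left inhibition and 1.43 with right inhibition. The criterion, however, moves from 0.26 to 0.84 with left inhibition and to -0.16 with right. Both manipulations therefore mainly shift the tendency to report a stimulus, in opposite directions. Confirm this per mouse, because it also affects your main claim: these numbers show little loss of sensitivity.

My best guess is that the decision depends on the balance between hemispheres. Silencing the right could disinhibit the left through callosal circuits, or tip a comparison downstream, perhaps between the superior colliculi, adding apparent evidence for the right whisker even on catch trials. A criterion shift can therefore be perceptual. The alternative is a motor bias, particularly if the spout is off centre. Light spreading across the midline would give effects in the same direction, so it doesn't fit.

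The key addition is to inhibit both sides together, interleaved with left, right and laser-off trials. Match the light per site and include catch trials and several amplitudes near threshold. The biases may not cancel in every preparation, so check that criterion returns to baseline. If it does, the remaining loss of d' or psychometric slope estimates the sensory contribution, which may be small. Confirm suppression by recording, since incomplete silencing also spares performance.

Meanwhile, use the data you have. Check video for whisker movements and changes in lick direction, and compare reaction times. If you have several amplitudes, plot psychometric curves for each condition. Then try light between trials and, if feasible, during auditory detection with the same lick response. Effects confined to the whisker task favour a perceptual bias, while similar shifts with tones suggest a general response bias. Recording left barrel cortex while inhibiting the right would test disinhibition directly, and training on the left whisker should reverse the pattern if it follows the stimulus.

For the paper, add a control site well away from the barrels, such as posterior visual cortex, at the same power and timing. Report left, right and bilateral inhibition as findings, with hits, false alarms, d' and criterion for every mouse. The opposite effects already argue against cortical inhibition simply suppressing licking.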